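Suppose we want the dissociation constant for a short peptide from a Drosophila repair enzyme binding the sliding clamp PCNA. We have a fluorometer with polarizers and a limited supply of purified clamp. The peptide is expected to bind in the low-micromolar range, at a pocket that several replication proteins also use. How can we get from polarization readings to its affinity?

Start with the signal. A fluorescent peptide tumbles quickly when free and slowly when bound. Convert polarization p to anisotropy, r = 2p/(3 − p). If binding leaves brightness unchanged, the bound fraction is

f = (r − r_free)/(r_bound − r_free).

Mass action gives f = S/(Kd + S), where S is the concentration of free sites. A weak tracer therefore stays mostly unbound unless we spend much more clamp. Labeling our own peptide also carries a risk familiar from laboratory practice, which is that the conjugate may not dissolve.

Now add an unlabeled competitor with dissociation constant Ki. With total tracer T and total competitor C, every site is free or holds one of the two:

S_total = S + T·S/(Kd + S) + C·S/(Ki + S).

Raising C lowers S, and so lowers polarization. Nothing here requires the tracer and competitor to be the same peptide. They need only exclude each other, so our peptide can go without a dye.

1. If a labeled copy is on hand, compare its fluorescence before and after centrifugation, then titrate the supernatant and compete with the plain peptide. Keep it if it stays dissolved and gives saturable, displaceable binding.
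2. If ours is a poor tracer, label a partner that binds the same pocket, preferably more tightly, and remains soluble. Look for shared key residues and clamp mutations that disrupt both interactions.
3. Titrate 0 to 4 µM exposed sites into 0.1 µM tracer and fit Kd.
4. Choose half-maximal binding, about 0.4 µM sites for a Kd near 0.4 µM, and add 0 to 40 µM of our unlabeled peptide.
5. Require a sigmoidal decline with ours and none with a nonbinding peptide. The approach is established for yeast Mif2 and Ame1 on Mtw1-Nnf1, so the fly pair needs this validation.
6. Solve the site balance numerically for S at each C, adjusting Ki until the predicted f fits the data.

Report Ki as an approximate, indirect affinity, and retain our peptide as the positive control.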